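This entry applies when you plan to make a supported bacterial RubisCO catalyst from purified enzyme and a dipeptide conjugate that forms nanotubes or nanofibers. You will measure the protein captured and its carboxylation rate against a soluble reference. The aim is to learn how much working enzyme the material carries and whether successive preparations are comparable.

Keep the enzyme out until the scaffold has been assembled and isolated. Mixing everything at once gives low, batch-dependent activity with some cationic conjugates, whose fresh solutions inhibit the enzyme even though their isolated nanotubes have little visible effect. Set aside four days.

1. Select a positively charged scaffold. RubisCO is negatively charged at pH 8, and comparable neutral or anionic scaffolds fail. Avoid any that precipitate it.
2. Prepare 10–20 mM peptide for tubes, or 2.5–5 mM for fibers, in 50 mM Bicine-NaOH, 10 mM magnesium chloride, pH 8.0. Apply 15 seconds of sonication, then let it stand for 64–72 hours at room temperature so that it assembles away from the enzyme.
3. Centrifuge for one hour at 418,000 g and 4 °C, remove the supernatant, and resuspend in clean buffer. This is the key separation. It serves whether the inhibitor is free monomer, the favored explanation, or residual trifluoroacetic acid (TFA).
4. Load about 0.8 mg/mL scaffold with at most 1 mg/mL RubisCO to capture nearly all of it. Exceeding 2 mg/mL lowers recovery. Supplement lightly loaded fibers with 1 mg/mL bovine serum albumin, which raises it.
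5. Let the enzyme bind for 16–20 hours at 4 °C, then pellet and resuspend to leave unbound protein behind. Normal activity is half to four-fifths of the reference.
6. Before taking any shortcut, incubate replicate enzyme samples for the loading time with buffer, newly made unassembled peptide at working strength, equivalent isolated scaffold, or a peptide-free blank matched for measured pH and TFA. Assay unspun so that capture does not affect the comparison. Inhibition by peptide but not blank points to peptide, while similar inhibition by both points to TFA or acidity. Change the scaffold or load if isolated scaffold costs well over half the activity.

Allow co-assembly if fresh peptide leaves activity intact and loading is reproducible. Otherwise, follow steps 1–5.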